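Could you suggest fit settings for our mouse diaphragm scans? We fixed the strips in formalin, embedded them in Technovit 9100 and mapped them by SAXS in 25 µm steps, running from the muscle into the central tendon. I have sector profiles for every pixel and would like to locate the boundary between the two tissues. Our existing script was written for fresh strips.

Most people would first mark tendon by its collagen peaks and muscle by its native peaks. Both can fail, because this embedding can erase the peaks of tough collagen while the fragile myofilament lattice survives, shrunken.

Divide your fresh muscle positions by 0.7, giving roughly 0.25 and 0.43 nm⁻¹, and fit two broad Gaussians plus background. Draw the boundary where that pair fades, and check it by microscopy. Use collagen only if summed meridional profiles show its 64–67 nm repeat. The shift rests on sparse bovine evidence, so confirm it on summed equatorial profiles first.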